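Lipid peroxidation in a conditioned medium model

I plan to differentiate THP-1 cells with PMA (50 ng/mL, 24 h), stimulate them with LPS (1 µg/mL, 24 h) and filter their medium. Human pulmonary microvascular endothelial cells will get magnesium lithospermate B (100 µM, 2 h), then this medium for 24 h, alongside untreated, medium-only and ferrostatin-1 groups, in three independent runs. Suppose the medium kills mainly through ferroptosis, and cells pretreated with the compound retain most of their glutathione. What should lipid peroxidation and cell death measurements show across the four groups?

Ferroptosis occurs when iron-dependent oxidation of membrane phospholipids outruns the cell's ability to repair it. The main defence is GPX4, which uses glutathione to reduce lipid hydroperoxides to harmless alcohols. Ferrostatin-1 acts separately, trapping the lipid radicals that carry the chain reaction. Magnesium lithospermate B is a polyphenolic antioxidant, and cells that keep their glutathione after receiving it still have the substrate GPX4 needs.

Could lipid peroxides accumulate despite that glutathione? They could if GPX4 itself were largely lost or blocked, as happens with a direct inhibitor such as RSL3. Nothing here suggests such a complete block, and well-preserved glutathione is itself a sign that the oxidative burden has been contained. Protection is therefore the reasonable expectation, with peroxidation and death moving together.

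Untreated cells should have the lowest lipid peroxidation and only background death.

Cells given conditioned medium alone should have the highest values for both. Expect more oxidized C11-BODIPY, more malondialdehyde, greater LDH release or propidium iodide uptake, and lower viability. Peroxidation rises before membranes rupture, so it should be evident in cells that are still intact.

Cells pretreated with magnesium lithospermate B should show clearly less peroxidation and death than the medium-only group, probably remaining somewhat above untreated levels.

Ferrostatin-1, present during exposure, should bring peroxidation close to baseline and prevent most of the death. Glutathione may stay low in this group, because ferrostatin-1 protects membranes without having to restore it. Any remaining death would probably reflect the smaller contribution of other pathways triggered by the inflammatory medium.

For both measurements, the expected order is medium-only highest, the compound and ferrostatin-1 groups substantially lower, and untreated lowest. The information given does not establish which treatment will protect better, but this pattern across the three runs would support the conclusion that the compound limits ferroptotic injury.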